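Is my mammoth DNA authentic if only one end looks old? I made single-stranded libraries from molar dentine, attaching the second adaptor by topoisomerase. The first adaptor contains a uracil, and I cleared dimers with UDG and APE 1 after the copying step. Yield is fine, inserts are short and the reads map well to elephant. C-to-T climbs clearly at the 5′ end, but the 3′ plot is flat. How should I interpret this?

Suspect your preparation before your mammoth. UDG cannot tell adaptor uracil from deaminated cytosine, and your copy wasn't finished when you digested, because it only acquires the second adaptor sequence during fill-in. This workflow can flatten 3′ damage while leaving everything else you checked intact. Why the 5′ signal survives is unknown, and the evidence is sparse, so test another aliquot of the same extract.

Buy the short first adaptor again, HPLC-purified and 5′-phosphorylated, swapping its uracil for a dSpacer. This stable abasic analogue curbs dimers by itself. Ligate, copy using Taq, join the second adaptor and clean up. Add neither UDG nor APE 1. Give the PCR mix five minutes at 72°C before the first denaturation, and amplify with a polymerase that reads through uracil.

Run a no-DNA control and several input amounts alongside it, because dimers break through more readily with dSpacer when template is very scarce.

A little sequencing should settle it. If C-to-T now rises at both ends, your original preparation was hiding the signal.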